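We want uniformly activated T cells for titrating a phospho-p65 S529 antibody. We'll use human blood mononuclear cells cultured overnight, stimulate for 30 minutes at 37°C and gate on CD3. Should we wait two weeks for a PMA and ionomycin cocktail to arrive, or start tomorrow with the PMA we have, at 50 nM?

The case for waiting rests on a recipe developed for a different endpoint. When a final output depends on several pathways, its recipe has to supply them all, but any one pathway may run on less. The cocktail is meant for cytokine production, while your antibody sees only NF-κB, which PMA probably reaches through protein kinase C and IκB kinase. Assuming that you need both drugs underrates PMA and costs you a fortnight.

Start tomorrow. At that dose and time, PMA alone activates NF-κB in essentially every T cell, and in B cells as well. Ionomycin might change the size of the shift, but you don't need it to recruit the population. Stop with ten volumes of fixative for 10 minutes at 37°C, permeabilize in methanol-based buffer on ice for 30 minutes, and titrate against vehicle-treated cells. Keep the CD3 gate, because monocytes show no robust response and would muddy your positive peak.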